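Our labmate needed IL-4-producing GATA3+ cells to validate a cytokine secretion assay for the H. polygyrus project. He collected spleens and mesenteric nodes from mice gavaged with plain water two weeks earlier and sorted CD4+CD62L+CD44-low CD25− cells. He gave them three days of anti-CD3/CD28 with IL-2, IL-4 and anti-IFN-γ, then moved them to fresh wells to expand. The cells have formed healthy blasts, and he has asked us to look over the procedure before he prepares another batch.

The procedure suits these cells, and he should repeat it as it stands.

The thing to check on a helminth project is whether the Th2 cells were primed in the mouse. When donors have carried the worm for about two weeks and the aim is an ST2+ tissue-resident-like population, anti-CD3/CD28 reduces the frequency and number of the desired cells, even in the presence of IL-33. Such cultures do better in IL-2 and IL-33 without polarizing reagents.

His donors received only water, however, and he sorted naive cells. There is no earlier priming to build on. These cells need T cell receptor engagement and costimulation to become activated, IL-4 to direct them toward Th2, and anti-IFN-γ to limit Th1 differentiation. Switching to IL-2 and IL-33 alone would leave him with very few Th2 cells. Conventional effectors are also exactly what his assay calls for.

He can finish the expansion, confirm GATA3 by flow cytometry around day five, and wash away the added IL-4 before restimulating the cells to measure secretion.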